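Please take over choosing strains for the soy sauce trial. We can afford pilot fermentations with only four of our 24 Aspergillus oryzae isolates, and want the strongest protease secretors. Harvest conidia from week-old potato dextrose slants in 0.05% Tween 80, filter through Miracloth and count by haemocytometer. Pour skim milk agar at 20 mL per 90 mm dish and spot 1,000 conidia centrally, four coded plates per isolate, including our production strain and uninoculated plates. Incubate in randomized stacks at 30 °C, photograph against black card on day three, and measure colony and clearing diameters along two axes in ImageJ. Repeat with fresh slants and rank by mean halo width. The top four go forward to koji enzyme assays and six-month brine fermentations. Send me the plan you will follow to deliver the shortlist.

Because twenty isolates will be dropped for good, the shortlist depends on whether halo width tracks protease output in koji. Counted conidia, fixed agar depth and fresh slants deal well with variation in inoculum and diffusion. Acid production can alter milk opacity, but I would expect proteolysis to dominate clearing by these moulds, so that is a lesser worry.

The harder problem is that a halo is measured from a moving edge. Aspergillus oryzae spreads across the agar while its enzymes diffuse outward, so a fast grower can overrun its own clearing and show a thin rim despite secreting abundantly. A slow, compact isolate can leave a wide halo with less enzyme. Repeating the plates would reproduce that bias, and dividing clearing diameter by colony diameter would still reward small colonies. Total clearing diameter would instead largely reward spreading.

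Milk agar also differs from steamed soybean and wheat, where solid-state growth strongly affects which proteases are secreted and in what amounts. The later koji assays could expose poor choices among the four, but could not recover a strong producer already discarded. Small flask cultures of all the isolates should cost little beside a six-month fermentation.

I am fairly confident that halo ranking risks excluding your best strains, so I will make one change and select on miniature koji assays instead. I will prepare and count conidia as you specified, then inoculate four coded flasks for each of the 24 isolates and the production strain, alongside uninoculated controls. Each will hold roughly 10 g of sterilized soybean and roasted wheat at equal moisture and receive the same spore dose. After roughly 48 hours at 30 °C, I will extract in buffer and measure casein digestion at neutral pH within the linear range, subtracting extract blanks. I will repeat from fresh slants and send you the four isolates with the highest mean activity per gram of dry koji, each compared with your production strain.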